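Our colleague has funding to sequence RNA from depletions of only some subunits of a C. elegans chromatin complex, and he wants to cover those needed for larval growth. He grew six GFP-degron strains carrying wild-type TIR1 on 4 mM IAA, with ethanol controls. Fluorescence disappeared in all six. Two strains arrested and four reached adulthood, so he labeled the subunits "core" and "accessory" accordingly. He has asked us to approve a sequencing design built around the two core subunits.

The design depends on four negatives obtained with a single auxin, and those need retesting before he spends the money. The same tagged protein can give arrest with one auxin and none with another. Neither IAA nor K-NAA is reliably stronger. His images cannot settle it, since GFP clearance does not predict the phenotype, possibly because the cells imaged are not the ones that determine arrest. Few proteins have been compared, so only his own plates can show whether these subunits are affected.

1. He should prepare separate plates containing 4 mM K-NAA, no additive, 4 mM IAA, or matched ethanol. With a 400 mM IAA stock, the match is 1% ethanol. The K-NAA test of the four "accessory" strains matters most.
2. He should put each strain and the TIR1-only parent on all four media, using at least 100 synchronized animals per condition and the same starting stage. The parent reveals toxicity. An arresting strain shows that the plates work, but cannot show which auxin suits another subunit.
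3. After at least two hours, he should check GFP in several tissues.
4. He should record stage and percent arrest daily until day four to distinguish delay from arrest, then examine adult gonads, which can be abnormal in worms that finish growing.
5. He should repeat any arrest. If it recurs on either auxin with healthy controls, that subunit is required, whatever the other auxin shows.
6. He should replace "accessory" with "no requirement detected," and use it only when both auxins give normal development and verified depletion. Lingering or unmeasurable GFP leaves a negative inconclusive. Any negative central to his model needs a null allele, since invisible residual protein may suffice.

He can then choose the sequencing samples, treating each required subunit with an auxin that exposes its phenotype and including the corresponding controls.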